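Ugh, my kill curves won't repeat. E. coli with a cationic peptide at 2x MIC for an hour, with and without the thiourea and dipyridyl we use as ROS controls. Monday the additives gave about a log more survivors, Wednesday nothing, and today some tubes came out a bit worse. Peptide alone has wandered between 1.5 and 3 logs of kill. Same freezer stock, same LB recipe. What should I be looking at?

Your baseline wanders more than the additive effect, so fix that first. At 2x MIC, small changes in peptide per cell make a big difference. I'd check these in order:

1. Culture state and density may vary. Dilute overnights 1:1000, harvest at OD600 0.3, adjust to 10^6 CFU/mL and count time zero.
2. Peptide may be sticking to plastic. Use single-use aliquots, low-bind polypropylene and one LB batch.
3. Killing may continue after sampling. Dilute immediately into saline with 0.05% sodium polyanethol sulfonate, and stagger tubes to match timing.

Run three cultures in duplicate on one day. Differences between cultures implicate the cells, while disagreeing duplicates implicate handling. If scatter persists, try 4x MIC. Then retest fresh additives separately, with additive-only controls, remembering that both can protect simply by slowing growth. If dipyridyl still doesn't rescue, check radicals with hydroxyphenyl fluorescein and compare killing anaerobically before excluding ROS, since it can increase radicals and killing with some membrane-active compounds, though not all.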